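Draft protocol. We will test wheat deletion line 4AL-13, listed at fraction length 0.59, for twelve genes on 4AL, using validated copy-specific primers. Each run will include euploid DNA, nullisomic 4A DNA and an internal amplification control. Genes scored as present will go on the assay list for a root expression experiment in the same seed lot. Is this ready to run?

Comments. Relying on one old stock invites mistaking its oddities for findings, as when an inbred fly control hatches poorly and obscures a mutation's harm to embryos. This line does have an oddity, a concealed distal fragment that makes some genes near the tip look proximal. Calling a gene proximal would require finding it in less deleted lines too.

That error, however, needs presence to be translated into position. Your list asks only which genes these plants contain, and a gene on the fragment is really there. Proceed with the single line.

1. Extract DNA from that seed lot.
2. Run the twelve assays with the planned controls.
3. List each gene that amplifies as present.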